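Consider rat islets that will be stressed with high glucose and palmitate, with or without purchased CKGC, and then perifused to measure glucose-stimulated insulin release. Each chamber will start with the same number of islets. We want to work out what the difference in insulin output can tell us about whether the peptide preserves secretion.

A quick comparison could mistake poisoning for lack of protection. Output equals surviving beta cells multiplied by secretion per cell, so peptide toxicity could cancel any rescue. Separating them requires peptide without stress.

That matters because uncapped CKGC, the usual default product, is reportedly very damaging. Protection against Fas is established for capped, DTT-pretreated CKGC in a T-cell line, making that form worth trying in islets.

Therefore, buy certified N-acetylated, C-amidated peptide, and admit an uncapped stock only if, given alone at your dose, it leaves islet viability at least about 90% of vehicle.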